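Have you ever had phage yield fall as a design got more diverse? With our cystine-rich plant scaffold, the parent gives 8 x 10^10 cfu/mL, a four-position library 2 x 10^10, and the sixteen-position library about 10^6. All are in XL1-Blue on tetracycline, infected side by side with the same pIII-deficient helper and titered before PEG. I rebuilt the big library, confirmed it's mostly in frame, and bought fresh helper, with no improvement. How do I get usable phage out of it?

Try producing in F-minus cells that already carry your helper. Randomizing sixteen positions probably leaves many variants misfolded, and released phagemids may spread harmful ones through XL1-Blue's F pili, though that mechanism is unproven. Stop codons alone wouldn't explain a drop this large. To check, rescue an equal mix of parent and library cultures. Far below half the parent's yield means the library suppresses other cells.

Transform DH5alpha with helper DNA, then electroporate in the library plasmids, aiming for at least three transformants per clone. Grow overnight at 32°C with phagemid and helper antibiotics, and titer on XL1-Blue. Package this way after each selection too.

Alternatively, too little working pIII may reach the particles, since it all comes from the fusion. Run the parent and big library in XL1-Blue with your helper and one with its own pIII, such as M13KO7 or VCSM13. Infect at OD600 0.5 and an MOI of 10 to 20, remove glucose, and grow overnight at 25 to 30°C without IPTG.

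- If ordinary helper restores the titer, pan with that stock. Display will be mostly monovalent. An initial anti-tag capture can enrich clones that display.
- If your existing prep has plenty of particles by qPCR or anti-M13 ELISA, infectivity is the problem. Try trypsin before titering, provided there's a cleavage site between scaffold and pIII.
- If both helpers fail, count kanamycin-resistant cells after infection. Tetracycline maintains the F′, but leaky pIII expression can block helper entry, so keep 2% glucose present until infection.

If yield recovers by either route but display stays poor by anti-tag ELISA, the design is probably too aggressive. Randomize six to eight positions at a time, retain structural residues, and use codons that exclude extra cysteines.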